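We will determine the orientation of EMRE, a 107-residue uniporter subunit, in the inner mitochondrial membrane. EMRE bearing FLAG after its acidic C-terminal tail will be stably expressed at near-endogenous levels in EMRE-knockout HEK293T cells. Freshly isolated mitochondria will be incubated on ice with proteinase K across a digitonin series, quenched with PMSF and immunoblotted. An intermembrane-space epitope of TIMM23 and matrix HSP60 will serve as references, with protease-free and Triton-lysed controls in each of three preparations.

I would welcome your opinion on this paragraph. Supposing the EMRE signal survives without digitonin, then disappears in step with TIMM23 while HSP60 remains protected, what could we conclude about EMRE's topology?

Following EMRE through the experiment, it is first made with FLAG attached, imported and inserted into the inner membrane. The tag adds charge beside a conserved tail, so it could affect contacts with MICU1 or channel regulation. To mislead you about topology, though, it would have to reverse the insertion of most of the protein. That is unlikely when a short acidic tag extends an already acidic tail and leaves the targeting sequence and transmembrane helix intact. Near-endogenous expression also favours normal assembly, and unassembled EMRE tends to be degraded.

During isolation and the wait on ice, the mitochondria may lose membrane potential, but an inserted helix will not flip its charged tail across the bilayer. EMRE first meets protease when digitonin opens a route to it. A matrix-facing tail could be cut if the inner membrane opened too, and folded HSP60 can be somewhat protease resistant. However, digestion of HSP60 in your Triton control would show that its survival reflects protection, and loss in step with TIMM23 ties EMRE cleavage to outer-membrane opening.

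Assuming you blot for FLAG, you could conclude that EMRE's C-terminus faces the intermembrane space. Given its single transmembrane helix, this implies that the N-terminus lies in the matrix. That second assignment is an inference, since losing FLAG does not reveal the fate of the rest of the protein. The design is sound, and I would just name the detecting antibody in the paragraph.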